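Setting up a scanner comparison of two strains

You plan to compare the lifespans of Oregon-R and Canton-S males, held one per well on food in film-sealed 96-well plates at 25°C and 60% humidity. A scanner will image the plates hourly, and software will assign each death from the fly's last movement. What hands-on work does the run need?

Replace the plates every 2–3 days for both strains together. Automation makes weekly visits tempting, but males of both strains have worse four-week survival on weekly changes, and the scanner cannot distinguish housing deaths from natural ones. Switching to 48- or 24-well plates is no remedy. Frequent changes help, though they have yet to be shown to match vials over a lifetime. Schedule three changes a week, run vials of each strain in parallel, and base the comparison on vials if the plates underperform.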